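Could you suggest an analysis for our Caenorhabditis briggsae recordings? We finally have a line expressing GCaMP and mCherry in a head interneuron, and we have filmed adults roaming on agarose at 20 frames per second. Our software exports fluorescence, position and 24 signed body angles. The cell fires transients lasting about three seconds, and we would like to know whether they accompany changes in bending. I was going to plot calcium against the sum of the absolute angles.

Split the bending into two parts before you plot it. In C. elegans, regular undulation tends to weaken when turning strengthens, and the reverse, so your sum can stay level through a real change of gait. Signed means and phase tests may miss it too, if it favors no side or point in the cycle.

1. Pool wild-type C. briggsae postures from both runs and turns, and perform principal component analysis. The components are called eigenworms. Use this one set for all your recordings.
2. Rebuild each frame's angle vector θ from the first two: u = (θ·e₁)e₁ + (θ·e₂)e₂. Assign everything left over, r = θ − u, to turning.
3. Sum over segments to get U = Σ|uᵢ| and T = Σ|rᵢ|. Calculate Σ|θᵢ| as well, since it generally differs from U + T.
4. Check that the split suits your species. Four components should capture roughly 85% or more of the variance, u should form travelling waves whose frequency follows speed, and T should grow on curved paths. Look for tracking failures wherever T is large.
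5. Keep forward crawling, and treat pauses and reversals separately because they can bring their own calcium signals.
6. Align all three measures on calcium peaks and average within each animal. Begin by comparing two seconds at the peak with two seconds before the rise. Do this even if correlations over the whole recording are near zero.
7. Check consistency between animals, then repeat with time-shifted calcium traces and with mCherry.

The neural evidence for this masking is limited to one C. elegans cell, so steps 4 and 7 matter in your species. If U and T diverge, report a single shift in the kind of bending. That would leave open whether the cell commands the shift or senses it.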